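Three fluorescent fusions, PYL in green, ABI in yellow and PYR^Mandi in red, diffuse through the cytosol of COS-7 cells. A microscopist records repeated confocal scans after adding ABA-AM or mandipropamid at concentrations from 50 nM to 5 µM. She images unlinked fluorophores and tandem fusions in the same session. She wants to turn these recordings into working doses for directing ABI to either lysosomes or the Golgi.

Molecules crossing the focus cause intensity fluctuations. For species i, the autocorrelation amplitude Gi scales as 1/Ni, where Ni is its mean number in focus. Only complexes fluctuate in two unmixed channels together, so the cross-correlation amplitude Gij scales as Nij/(NiNj), where Nij counts complexes. Thus R = max(Gij/Gi, Gij/Gj) tracks the bound fraction of the scarcer partner. Same-day controls set the scale, giving efficiency E = (R − R_unlinked)/(R_tandem − R_unlinked). Use cells with intensities within threefold.

Even rare complexes diffuse, so weak binding yields a meaningful diffusion fit. Assign zero when noise prevents one.

Complexes form whichever ligand activates the receptor, so E must be calculated for both receptors under each drug. Assuming zero for mismatched pairs fails because PYR^Mandi, engineered from an ABA receptor, responds weakly to 5 µM ABA-AM despite PYL's competition. PYL shows no detectable response to mandipropamid.

Dilution removes the weak response before the strong one. Therefore, lower ABA-AM toward 200 nM, expecting off-target E below 10% with useful PYL binding. Evidence for that dose is limited, so confirm it with anchored receptors, measuring ABI at both organelles before and after treatment.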